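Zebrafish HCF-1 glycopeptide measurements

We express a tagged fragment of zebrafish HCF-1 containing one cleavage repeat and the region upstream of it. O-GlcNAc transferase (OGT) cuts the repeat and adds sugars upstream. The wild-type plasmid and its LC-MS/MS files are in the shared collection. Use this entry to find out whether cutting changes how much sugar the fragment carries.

1. Block cleavage by disrupting docking. Align the repeat with a human one, change the threonines matching positions 17, 19, 21 and 22 to alanine, and keep glutamate 10. Replacing that glutamate, even with glutamine, can itself lower glycosylation, probably by trapping OGT on the uncleavable repeat.

2. Delete the repeat in another construct for independent confirmation. Include a glutamate mutant only to examine trapping.

3. Verify that cleavage stops, and compare OGT binding with UDP-GlcNAc present, because omitting it hides tighter binding. Trapping is inferred from limited work on human fragments.

4. Check that the upstream region binds OGT alone. Otherwise, removing docking could also remove recruitment.

5. Measure the mutants, wild-type precursor and cleaved product separately, with replicates. Divide each glycoform's signal by the total for that upstream peptide, including its unmodified form, so that protein amount cancels.

6. Read the constructs together. Agreement among docking mutant, deletion, precursor and product suggests cleavage matters little. A drop confined to the glutamate mutant is an artifact. A change shared by the docking mutant and deletion could reflect lost cleavage or lost recruitment.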